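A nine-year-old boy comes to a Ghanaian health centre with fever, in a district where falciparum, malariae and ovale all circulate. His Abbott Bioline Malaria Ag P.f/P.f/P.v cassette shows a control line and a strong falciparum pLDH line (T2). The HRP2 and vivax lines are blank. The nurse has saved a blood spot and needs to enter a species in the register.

1. What should she write?

She should write "malaria positive, species unresolved" and leave him out of falciparum totals, while treating promptly under national guidelines to cover possible falciparum.

2. Why not write "probable falciparum"?

Malariae and ovale appear usually to produce exactly this pattern, because T2 also reacts with their pLDH. A strong line cannot distinguish them from falciparum.

3. How can she be sure?

Four-species PCR or expert microscopy can identify his infection. Reports of this cross-reaction are mixed, so she should also compare the centre's line patterns with PCR species.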